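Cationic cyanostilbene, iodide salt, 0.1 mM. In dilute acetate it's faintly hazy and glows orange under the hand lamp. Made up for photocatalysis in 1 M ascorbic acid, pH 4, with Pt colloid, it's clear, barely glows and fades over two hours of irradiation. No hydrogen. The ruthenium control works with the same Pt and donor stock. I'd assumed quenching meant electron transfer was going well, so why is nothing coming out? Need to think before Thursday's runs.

My best bet is that the dye has dissolved, probably because molar ascorbate displaces the iodide holding its aggregates together. Cyanostilbenes typically glow when aggregated and lose their energy by twisting when free, so losing both haze and emission suggests an excited state too brief to react. Quenching alone wouldn't clear the haze. The fading fits free dye isomerising or being reduced, and the ruthenium control largely clears the Pt, donor and setup.

Before Thursday, make Pt-free samples at pH 4 with 0, 0.01, 0.1 and 1 M ascorbic acid, comparing emission and scattering, then centrifuge them. Colour staying in the supernatant as the glow disappears would support dissolution. A coloured pellet from a dim sample would point to real quenching.

Next, titrate NaI into the dye in 1 M donor until the glow returns and levels off. Expect to need roughly 25 mM (25 µL of 1 M NaI per mL of final mixture), though your dye may differ. Charge-diffuse iodide pairs with the cation far better than chloride does, and Pt can still make hydrogen in its presence. Add Pt before the salt, check that it doesn't flocculate, and mix quickly without heating to keep the aggregates small. Fallbacks are KPF6, dropping to 0.1 M donor or raising the dye to 0.3 mM.

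On Thursday, run the two best hazy, glowing mixtures against the original, with a dark vial and a ruthenium control at matching salt, recording absorption before and after. If the aggregates survive but give no hydrogen, transfer to Pt is the next suspect, so try photodepositing it or adding 1 mM methyl viologen as a relay.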